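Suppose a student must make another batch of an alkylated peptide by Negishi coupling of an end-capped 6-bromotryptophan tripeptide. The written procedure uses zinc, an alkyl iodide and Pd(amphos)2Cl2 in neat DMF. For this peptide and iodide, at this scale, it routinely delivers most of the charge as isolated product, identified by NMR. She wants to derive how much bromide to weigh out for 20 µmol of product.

Start with a balance. The peptide charged ends up mainly as product P, remaining bromide B or debrominated peptide D. Conversion is (P + D)/(P + B + D), whereas the useful fraction is P/(P + B + D). Multiplying the useful fraction by the recovery from purification gives the isolated yield, y. The charge required is therefore the target amount divided by y.

The solvent enters through P. End-capped bromotryptophan pentapeptides that dissolve poorly in DMF often give little product in it, and adding DMSO improves coupling for methionine-free ones. Better dissolution is the likely reason, though an effect on the zinc or palladium chemistry is also possible.

Here, however, the same tripeptide and iodide already give a high isolated yield in DMF. That figure contains no contribution from D, and it shows that dissolution, organozinc formation and catalysis are all adequate. Under either explanation, there is no shortfall to repair.

She should weigh out 20/y µmol of bromide, taking y as the procedure's usual fractional yield, and run the coupling in neat DMF as written.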